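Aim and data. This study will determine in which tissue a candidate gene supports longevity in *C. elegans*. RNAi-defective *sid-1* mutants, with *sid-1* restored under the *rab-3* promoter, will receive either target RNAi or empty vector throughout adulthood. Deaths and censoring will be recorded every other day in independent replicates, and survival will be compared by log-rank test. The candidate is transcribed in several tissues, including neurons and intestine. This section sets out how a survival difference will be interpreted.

A survival curve reflects knockdown in every tissue that responded at any age, and a promoter's range can widen as animals grow older. Although considered neuronal, *rab-3* can drive intestinal expression from approximately day 5 of adulthood through at least day 10, and *rab-3p::sid-1* can permit intestinal RNAi. Assigning the result by promoter name could thus overstate the role of neurons. Transgene-free controls cannot detect expression that originates from the transgene.

Five assessments will precede any assignment, with verification in aged adults given the greatest weight.

1. Promoter activity will be imaged with a reporter on adult days 1, 5 and 10, and later where feasible. Gut autofluorescence will be estimated from age-matched nontransgenic animals.
2. The experimental strain will be challenged with RNAi against *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle), together with RNAi-competent and unrescued controls. Absence of fluorescence will not be accepted as absence of silencing.
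3. Silencing of a fluorescent reporter will be quantified in neuronal and non-neuronal tissues of old adults, since developmental readouts may precede the onset of leakage.
4. The unrescued mutant will undergo all the same assays. As residual intestinal RNAi is possible in this background, its lifespan must be unaffected by the target RNAi.
5. Intestinal knockdown will be tested directly in *rde-1* mutants carrying *nhx-2p::rde-1*. A comparable effect will make leakage a sufficient possible explanation without ruling out neurons. A null result with confirmed knockdown will support a neuronal site.

Neurons alone will be named only if silencing remains confined to them over the relevant ages, or if independent evidence eliminates other tissues. Otherwise, the requirement will be reported for cells expressing the transgene, which may include the aging intestine.

No numerical correction will be applied. Evidence of leakage is limited to a few lines, its timing may depend on the construct, and its contribution to lifespan is unmeasured.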